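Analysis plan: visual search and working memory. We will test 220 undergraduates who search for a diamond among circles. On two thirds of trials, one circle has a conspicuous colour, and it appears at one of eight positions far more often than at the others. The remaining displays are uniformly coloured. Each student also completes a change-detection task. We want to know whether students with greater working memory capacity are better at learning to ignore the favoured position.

The obvious analysis correlates capacity (Y) with suppression (S), defined as rare-location minus frequent-location mean correct response time. However, easily captured students have more to suppress, so S inherits any relationship between distractibility and memory.

We will therefore use the uniformly coloured displays to measure capture (C), defined as rare-location minus distractor-absent time. S and C will use separate halves of the rare-location trials, preventing shared noise from inflating their correlation. We will report intervals for both the raw correlation and the partial correlation:

(rSY − rSC × rCY) / √[(1 − rSC²)(1 − rCY²)].

A few extreme students can also make S look dependable. We will plot odd-trial against even-trial scores and flag squared robust distances above 13.8, using the minimum covariance determinant. Reliability for all three measures will come from 5,000 random within-condition splits, corrected by 2r/(1+r). Reliabilities and correlations will be reported with and without flagged students, whose scores may be genuine.

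We will credit learning only if the association survives adjustment and exclusion, acknowledging that noisy capture scores leave some confounding. If reliability approaches zero, a null will be uninformative.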